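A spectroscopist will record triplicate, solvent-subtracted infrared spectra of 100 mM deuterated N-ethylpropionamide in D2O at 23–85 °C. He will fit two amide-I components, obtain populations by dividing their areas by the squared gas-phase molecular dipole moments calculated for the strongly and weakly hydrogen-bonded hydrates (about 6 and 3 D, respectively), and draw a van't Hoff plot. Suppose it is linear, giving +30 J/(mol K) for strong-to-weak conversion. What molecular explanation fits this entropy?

A positive entropy would ordinarily suggest that water gains freedom when a carbonyl hydrogen bond is lost. Before adopting that explanation, however, the conversion from areas to populations needs checking, because it enters the van't Hoff intercept directly.

Infrared intensity depends on the squared transition dipole, which reflects how the dipole changes during the vibration. The values of 6 and 3 D are permanent dipoles of whole hydrates, governed largely by how the waters are oriented. Amide-I transition dipoles are roughly 0.3–0.4 D, and one additional hydrogen bond probably changes the intensity by tens of percent, far short of fourfold.

The proposed calculation gives K = (weak area/9)/(strong area/36), or four times the area ratio. If the true intensities are similar, K is inflated about fourfold at every temperature. The plot stays linear and its slope is unaffected, but the entropy gains R ln 4, or 11.5 J/(mol K). Equal intensities would leave about +18.5 J/(mol K), while a strong-to-weak intensity ratio of 1.3 would leave about +21.

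The reported +30 therefore has no purely molecular explanation, since roughly a third probably comes from the normalisation. The populations should be recalculated using computed amide-I intensities or independently calibrated absorptivities. The remaining entropy, roughly +20 J/(mol K), is compatible with looser or released hydration water, provided the two fitted components really are distinct populations, which linearity alone does not establish.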